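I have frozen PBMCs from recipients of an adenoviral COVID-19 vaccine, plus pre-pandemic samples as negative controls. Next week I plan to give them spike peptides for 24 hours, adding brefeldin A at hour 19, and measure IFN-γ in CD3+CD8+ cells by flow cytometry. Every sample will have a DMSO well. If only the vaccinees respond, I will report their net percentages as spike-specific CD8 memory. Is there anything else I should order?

Order antibodies against TCRγδ, Vα7.2 and CD161. With your timing, IFN-γ from genuine memory cells will have time to activate mucosal-associated invariant T (MAIT), γδ and NK cells. Pre-pandemic samples and DMSO wells largely lack that initial response, so both controls can look clean while the vaccinees' values are inflated. CD69 cannot distinguish the recruited cells, as they express it too.

MAIT cells matter most because they are usually CD8+. If they form a fraction f of your gate, the apparent response is (1 − f) × conventional response + f × MAIT response. Supposing f is 5% and a tenth of them respond, a true 0.2% becomes about 0.7%.

Harvest at about eight hours if possible. Otherwise, you must clean the gate. Start with live CD3+ singlets, which leaves out NK cells, then remove TCRγδ+ and Vα7.2+CD161-high events before selecting CD8. Report the IFN-γ+ share of those remaining cells after subtracting DMSO gated the same way. Finally, check that stimulation has not shrunk the MAIT gate, which could indicate escape through marker downregulation.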